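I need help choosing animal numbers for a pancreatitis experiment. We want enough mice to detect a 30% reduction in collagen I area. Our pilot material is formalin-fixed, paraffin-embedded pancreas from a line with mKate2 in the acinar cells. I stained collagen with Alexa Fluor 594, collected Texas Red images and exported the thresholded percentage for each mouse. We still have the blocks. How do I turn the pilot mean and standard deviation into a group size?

First establish that the pilot measured collagen. mKate2 can come through fixation, embedding and dewaxing still fluorescent, without help from antibodies or retrieval. Texas Red optics collect it together with Alexa Fluor 594, so your percentages may include every bright acinar cell.

Acini make up most of the pancreas. They could inflate the mean severalfold and dominate its variation, making both inputs to your calculation wrong. A treatment that preserves acini might even appear to worsen fibrosis.

1. Dewax and rehydrate spare pilot sections, add only DAPI, and capture each channel you might use. Evidence for survival is qualitative and comes from airway, so pancreas needs its own check. Weak expression, lengthy fixation or heat retrieval could lessen the signal.
2. Image reporter-negative pancreas with matching pancreatitis and processing, using the same exposure and display range. Additional red signal filling acinar cell bodies points to mKate2.
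3. If it is present, stain new pilot sections for collagen using Alexa Fluor 647 with excitation around 640 nm. This will matter more than any statistical refinement. Raising the old threshold cannot distinguish equally bright sources, and masking acini may remove the collagen around them.
4. Fix the threshold using your controls. Require almost no positive area from reporter-only sections in the new channel, and confirm stain specificity in reporter-negative pancreas.
5. Obtain one corrected percentage per mouse. Calculate the mean, m, and standard deviation, s, among untreated animals with pancreatitis.
6. For two equal groups with similar variance, 80% power and a two-sided 5% significance level, use n ≈ 16 × s² ÷ (0.30 × m)² per group. Round up, confirm with a t-test power calculation if n is small, and allow for losses and uncertainty in the pilot variance.

Use the same validated dye and settings in the main experiment, so that the group size applies to the measurement you will actually make.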